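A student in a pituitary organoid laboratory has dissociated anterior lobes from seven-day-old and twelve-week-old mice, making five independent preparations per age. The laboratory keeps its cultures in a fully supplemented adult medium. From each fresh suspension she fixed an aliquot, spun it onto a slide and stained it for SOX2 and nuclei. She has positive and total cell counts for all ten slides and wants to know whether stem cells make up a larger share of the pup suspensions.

Start from what produces the count. If a suspension has a SOX2-positive fraction f and she scores n cells, the expected number of positive cells is n × f. Positive cells divided by total cells therefore estimates f.

An organoid count would contain a further term, the chance that a stem cell grows out in the medium provided. That term can distort an age comparison, because factor-rich adult medium suppresses neonatal outgrowth and makes the ages look alike. Comparing organoid yields would call for growing both ages in a reduced medium as well.

These aliquots were fixed straight after dissociation. No outgrowth stands between the suspension and the count, so the culture medium never enters the equation, and the ordinary analysis is right.

She should calculate one fraction per preparation, plot the five values for each age, and compare them with Welch's t-test, reporting the difference and its confidence interval. The preparations are the replicates, since cells on one slide share a source. No additional cultures are needed.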